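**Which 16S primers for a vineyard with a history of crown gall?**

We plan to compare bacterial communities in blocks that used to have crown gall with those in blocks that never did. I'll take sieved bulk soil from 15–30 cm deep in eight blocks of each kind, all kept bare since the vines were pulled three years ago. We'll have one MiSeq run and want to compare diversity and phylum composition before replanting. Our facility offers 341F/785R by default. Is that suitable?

**Best answer**

Yes, take the default.

Crown gall projects need something different when the DNA comes from gall tissue. Standard primers then amplify mostly chloroplast, plus some mitochondrial DNA, leaving few bacterial reads. The remedy to try is a reverse primer ending on a chloroplast mismatch, either protected from proofreading by one phosphorothioate bond or used with plain Taq. Success varies from lab to lab, so anyone using it should pilot it first.

Your material is sieved bulk soil from ground that has been bare for three years. It will hold little plant DNA, whatever once happened to the vines. You would gain almost no reads by switching, and you would give up coverage. The grapevine mismatch primer is predicted to miss nearly all Cyanobacteria and to cover notably fewer Chloroflexi, Planctomycetes and Synergistetes. Chloroflexi and Planctomycetes are common in soil, so they matter to your comparison.

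Here is how to proceed:

1. Take several cores per block and pool them, cleaning the corer and sieve between blocks. Freeze the samples promptly.
2. Extract everything with one bead-beating soil kit. Put both kinds of block in each batch, along with an extraction blank.
3. Amplify with 341F/785R using the facility's usual polymerase and program. Include a no-template control and a mock community.
4. Trim primers, denoise, merge read pairs, remove chimeras and classify against SILVA. Inspect the controls for contamination.
5. Remove any chloroplast and mitochondrial reads as part of routine filtering.
6. Compare diversity at a common read depth and test for differences in composition, treating each block as one replicate.

Tell the facility to go ahead with its standard primers.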